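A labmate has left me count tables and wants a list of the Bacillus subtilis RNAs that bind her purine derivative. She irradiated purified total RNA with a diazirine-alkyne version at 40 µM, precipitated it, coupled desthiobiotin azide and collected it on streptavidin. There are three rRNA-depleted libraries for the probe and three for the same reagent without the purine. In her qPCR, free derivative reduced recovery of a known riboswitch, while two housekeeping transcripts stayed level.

Seeing desthiobiotin in a photocrosslinking experiment makes me check the order of operations. Trouble comes when the tag is already on the probe during irradiation, because weak contacts between RNA and the tag or linker can become covalent and obscure the target. Here she coupled it after irradiating and precipitating. It was never there to steer the crosslinking, so I have no reason to request a new probe or another pulldown.

I'll do the ordinary enrichment analysis. After confirming that replicates agree and that messenger RNAs have reasonable coverage, I'll normalise the counts and test the three probe libraries against the three purine-free ones. My starting cutoffs will be an adjusted p under 0.05 and a log₂ fold change over 0.5, since real binders may rise only modestly. I'll note where the known riboswitch lands, and mark sparsely covered transcripts as undetermined.

Her qPCR can be read at face value as selective competition. I'll send her the ranked list and suggest the same competition assay for each new candidate.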